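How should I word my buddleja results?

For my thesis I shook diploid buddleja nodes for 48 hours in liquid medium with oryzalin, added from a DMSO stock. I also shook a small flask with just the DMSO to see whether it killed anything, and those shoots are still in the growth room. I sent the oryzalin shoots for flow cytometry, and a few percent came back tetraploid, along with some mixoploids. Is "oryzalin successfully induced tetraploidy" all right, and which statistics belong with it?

Best answer: The customary approach is to score the solvent flask for survival and test ploidy only in the treated shoots. Its flaw is the assumption that the solvent flask contains only diploids. Shaking nodes in liquid with solvent can yield tetraploid and mixoploid axillary shoots, possibly enough to explain a yield of a few percent. The evidence is limited and the mechanism untested, so you need to check your own clone.

First, send those DMSO shoots to the cytometer. Take one per surviving node, use the same tissue and settings as before, and keep tetraploids, mixoploids and octoploids in separate columns. Include untreated stock in case it was already mixoploid.

Second, check that the comparison is fair. Both flasks should share the genotype, dates, solvent concentration, shaking and subcultures.

Third, consider your numbers. An all-diploid result from n shoots still allows a background up to about 3/n at 95% confidence. Ruling out 5% takes roughly 60 shoots, so your small flask may mean repeating both arms at equal size.

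Fourth, work out tetraploids per starting node and per survivor in each arm. Oryzalin's contribution is the treated proportion minus the DMSO proportion. Give its confidence interval and a Fisher's exact test. Do the same for mortality, because shaken nodes can die in large and erratic numbers without any drug.

Fifth, include several doses in any repeat and look for a rise above the control. You could also pilot continuous exposure on solid medium, with its own control, since that avoids shaking and needs only about 0.04% solvent.

Use "induced" only if the treated yield clearly exceeds the control. Meanwhile, write "Tetraploids were recovered after treatment, but the contribution of oryzalin was not determined." That does not say the drug failed, and any stable tetraploids are worth keeping.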